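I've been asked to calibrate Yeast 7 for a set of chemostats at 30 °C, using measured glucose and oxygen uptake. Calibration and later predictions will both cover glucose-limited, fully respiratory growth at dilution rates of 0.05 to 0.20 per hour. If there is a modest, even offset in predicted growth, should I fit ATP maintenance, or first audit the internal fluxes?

Tuning one number on an optimized network can disguise a structural error, because the solver may be dodging a shortage through a route that isn't real. Yeast 7 has such a route, a loop through the aspartate transporter r_1117. When oxygen is scarce relative to glucose, it inflates growth, and blocking it has to precede any tuning.

That distortion needs a high glucose-to-oxygen ratio, though. My cultures will all respire their glucose, so the ratio stays low, and I won't be predicting outside that range. With a single limiting nutrient, a maintenance adjustment is reasonable.

I'll take the first option. I'll fix both uptakes, fit one maintenance value across the dilution rates, and judge the fit by its slope and residuals as well as its correlation.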